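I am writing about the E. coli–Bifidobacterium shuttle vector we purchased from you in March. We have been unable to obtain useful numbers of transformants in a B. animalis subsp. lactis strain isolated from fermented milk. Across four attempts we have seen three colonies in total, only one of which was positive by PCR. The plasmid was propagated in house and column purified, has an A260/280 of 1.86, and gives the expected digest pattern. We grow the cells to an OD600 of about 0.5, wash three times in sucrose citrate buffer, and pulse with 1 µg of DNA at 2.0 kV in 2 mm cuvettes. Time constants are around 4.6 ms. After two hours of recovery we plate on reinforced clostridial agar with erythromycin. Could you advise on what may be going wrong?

The most likely cause is restriction of the incoming DNA, a known barrier in B. animalis subsp. lactis. Your plasmid checks and time constants look fine. In order, I would address the following:

- Check which host you propagated the vector in. If it was an ordinary cloning strain or another Bifidobacterium, try a dam⁻/dcm⁻ E. coli prep first. Methylation that doesn't match your isolate's may give no protection and can lower yields, even within a species. If that fails, prepare the vector in E. coli expressing your isolate's methyltransferases, or remove the recognition sites.
- Your field strength of 10 kV/cm may be low. Try 2.5 kV with fresh cells, adding 0.5 to 1% glycine during growth to weaken the wall.
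- Recovery or selection may be too harsh. Allow three to four hours anaerobically in prereduced medium with 0.05% cysteine, use the lowest erythromycin concentration that clears a no-DNA control (often 1 to 5 µg/ml), and incubate for five days.

Your PCR-positive colony offers the quickest test. Restreak it on erythromycin, freeze a stock, and extract the plasmid after lysozyme treatment. Recovering intact vector through E. coli confirms that the clone is real. Then electroporate your strain with the extract taken directly from that colony, which carries your isolate's own methylation. If it clearly outperforms your usual prep, restriction is the barrier.

If the colony proves false, test the vector in a permissive strain such as B. breve UCC2003. Success there would point to restriction or replicon incompatibility in your isolate, making a different replicon worth trying.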